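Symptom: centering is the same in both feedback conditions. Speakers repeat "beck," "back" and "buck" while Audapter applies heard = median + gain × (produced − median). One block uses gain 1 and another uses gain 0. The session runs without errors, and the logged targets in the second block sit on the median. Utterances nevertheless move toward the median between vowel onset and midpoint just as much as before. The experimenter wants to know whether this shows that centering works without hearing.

Likely cause: the headphones may still carry much of the deviation. Logs record requests, while the sound depends on imperfect formant estimates and filters. Natural deviations are so small that about half can remain at gain 0. Accurate magnification does not rule this out.

Check the delivered sound as follows.

1. Run the microphone and headphone recordings through an independent offline tracker. If headphone audio was not saved, record it in a new pilot.
2. Average F1 and F2 over identical portions of both signals, using 40–60% of the vowel and an early window of 5–30%.
3. Calculate c = 1200 × log2(F / baseline median), taking offline medians for that speaker, vowel and window. Each trial's distance is D = sqrt(c1² + c2²).
4. Calculate R = mean heard D / mean produced D for each speaker.
5. Verify that gain 1 gives R near 1. Inspect the tracks, because offline errors and constant offsets can also raise R under attenuation.
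6. Report R for everyone. Set an exclusion rule before seeing the ratios, such as R of 1 or more under attenuation.

Remedy: choose future gains from R, piloting 0 first. Even if you want only to halve deviation, stay near 0 unless R is clearly under 0.5. A setting of 0.5 will probably be too weak, though intermediate settings are untested.

Interpretation: state that the measured reduction did not detectably alter centering. Independence from hearing requires negligible heard deviation from early in the vowel. Also plot produced distance in stages of about 15 trials, since block averages can hide growth over a few dozen trials. Use 95% ellipse areas to distinguish drift from wider spread, for which evidence is only suggestive.

Limits: the rough half is a mid-vowel figure that may not transfer to your setup, and its audibility is unknown. It does not imply a similar shortfall for large fixed shifts.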